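More staining around a cultured piece of retina looks like more nerve regrowth, but that reading can mislead. The stain, for βIII-tubulin, is considered neuronal. After a loss of blood supply, however, extra support cells called glia crawl out, and some carry the same protein. A second stain, for GFAP, identifies them.

Whenever a tool's selectivity is taken on trust in new conditions, the contribution of unnoticed cells can be booked to the expected ones.

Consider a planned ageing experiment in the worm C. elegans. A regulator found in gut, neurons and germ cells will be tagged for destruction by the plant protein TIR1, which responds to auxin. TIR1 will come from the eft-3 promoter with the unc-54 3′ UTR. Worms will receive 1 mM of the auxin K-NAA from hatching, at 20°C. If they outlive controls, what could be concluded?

This construct is sold on its reputation for working only in the soma, the non-reproductive body, much as the stain is trusted to show only neurons. Germ cells may be the glia of this story. Because disturbing them can itself lengthen life, a reproductive effect could be mistaken for a somatic ageing pathway.

In fact, eft-3p::TIR1 can strongly deplete proteins in the germ line, probably because a little TIR1 is made there. Not every laboratory sees this, so each should measure its own target in germ cells, at the dose and ages used, against tagged worms without TIR1. Next, compare germline-only depletion, using sun-1p, with depletion in a single tissue, such as the gut using ges-1p. Until longer life appears with germline protein intact, report that depletion extends lifespan and that the site is unresolved.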